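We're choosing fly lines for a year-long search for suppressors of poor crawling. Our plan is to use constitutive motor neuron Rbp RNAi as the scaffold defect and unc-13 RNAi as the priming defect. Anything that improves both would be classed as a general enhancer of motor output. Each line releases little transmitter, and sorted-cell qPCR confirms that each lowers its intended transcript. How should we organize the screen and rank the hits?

First find out whether your lines represent separate defects. Silencing Rbp can strip away nearly as much synaptic Unc-13A as silencing unc-13, and either hairpin can depress cac and Rim. A shared hit might simply restore Unc-13. Checking each intended transcript cannot reveal that overlap.

Run Rbp, unc-13, cac and Rim in both lines and a matched non-targeting control. Test both directions, because unc-13 RNAi may leave Rbp intact. Since you score crawling, add Shaker, Shab, Hk, qvr and SKIP, whose decline could alter excitability, with para to flag a general decrease.

Obtain relative expression by raising each assay's amplification factor to the control-minus-knockdown Ct difference and dividing by the geometric mean of that value for stable references. Replicate enough to detect a 30–50% loss, judge preservation by confidence intervals, and confirm losses by active-zone staining.

If the lines overlap, label them combined perturbations and rank hits only after checking whether they restore partners. Support for this coupling rests on single hairpins without rescue, so try a non-overlapping one before committing the year.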